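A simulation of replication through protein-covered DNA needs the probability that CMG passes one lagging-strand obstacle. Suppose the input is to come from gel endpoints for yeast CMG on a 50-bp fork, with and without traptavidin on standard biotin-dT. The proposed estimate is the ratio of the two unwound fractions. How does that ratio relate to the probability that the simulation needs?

For one round of unwinding, write the bare-fork yield as Y₀ = L₀T, where L₀ is the productively loaded fraction and T is the chance of finishing. With an obstacle on every fork, Y = LTp, where p is the chance of passing within the assay time. Therefore Y/Y₀ = (L/L₀)p.

Pre-bound traptavidin can make L/L₀ about one half, so even perfect passage could yield an estimate near 0.5. Whether CMG binds less or binds unproductively, the algebra is the same.

To make L equal L₀, load CMG on bare fork with ATPγS, add saturating traptavidin, and then add ATP with excess biotin.

If only a fraction f carries the obstacle during unwinding, the ratio R becomes (1 − f) + fp, giving p = 1 − (1 − R)/f. Measure f by gel shift, confirm that it matches a biotin-free reaction, and test duplex retention in biotin without helicase. Streptavidin fails that test on standard biotin-dT and needs a PEG4 spacer.

Give the simulation p from helicase-first reactions that pass these checks.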